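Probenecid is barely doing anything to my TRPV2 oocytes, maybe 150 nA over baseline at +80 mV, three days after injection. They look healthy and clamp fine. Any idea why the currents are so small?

My first suspicion is that probenecid is too weak a stimulus, with low expression next. To separate them, apply 2 to 3 mM 2-APB to injected and uninjected oocytes from the same batch, since 150 nA could be entirely endogenous. A large response only in injected cells points to the first cause below, and little response points to the others.

1. The probenecid may be too dilute or incompletely dissolved. It can take millimolar concentrations, so try 1, 3 and 10 mM for a minute or two each. Dissolve it fresh with NaOH and recheck the final bath pH.
2. Expression may be low. Check the cRNA on a denaturing gel, confirm that it is capped and made from a correctly linearized template, then inject 25 to 50 ng and record on days four to six. A vector with Xenopus globin untranslated regions often helps.
3. The construct may respond poorly. Human TRPV2 is often much harder to activate than rat, and tags or mutations can impair function, so run wild-type rat alongside.

If 2-APB alone does little, add 20 to 30 µM cannabidiol, which strongly sensitizes rat TRPV2 to it. Should that fail too, sequence the construct and check surface expression by biotinylation. Test probenecid first in each oocyte, because earlier strong activation can change later responses.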